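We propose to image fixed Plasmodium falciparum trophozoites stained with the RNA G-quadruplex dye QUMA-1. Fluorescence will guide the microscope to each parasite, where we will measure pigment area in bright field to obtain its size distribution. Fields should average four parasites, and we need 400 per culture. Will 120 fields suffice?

This proposal takes a selective stain into an organism where it labels more than advertised, which misleads whenever the whole signal is assigned to one target. In fixed P. falciparum, much QUMA-1 fluorescence is DNase-sensitive and only some is RNase-sensitive. Without nuclease controls, reading it as RNA gives an overestimate.

Here, however, fluorescence only supplies a position, and the measurement comes from bright field. Glowing DNA points to the parasite just as well as glowing RNA, and neither enters the pigment area. Digestions would add nothing to this answer. At four parasites per field, 120 fields should yield about 480, leaving a reasonable margin. I recommend scheduling the imaging as proposed.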